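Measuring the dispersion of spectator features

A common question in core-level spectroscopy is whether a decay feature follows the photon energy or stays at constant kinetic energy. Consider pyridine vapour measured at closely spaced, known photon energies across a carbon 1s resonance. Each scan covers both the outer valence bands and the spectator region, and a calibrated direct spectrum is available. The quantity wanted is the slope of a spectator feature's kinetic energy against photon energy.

The slope inherits any calibration error that varies across the resonance. Pinning every scan to the apparent origin of the first band invites such an error. Nuclear motion in the intermediate state alters the vibrational intensities, so a higher level may pass for the origin in some scans. Those kinetic energies are then overestimated by roughly one to a few tenths of an eV, enough to distort a slope measured over a narrow range.

The reference should therefore be selected for constancy of shape. Compare every isolated participator band with its direct equivalent at matched resolution, freeing only height and position. Take the band that varies least throughout the series and retains a measurable peak, regardless of which is sharpest off resonance. With BE_ref as that peak's direct binding energy and KE_ref as its observed position, add (hν − BE_ref) − KE_ref to each scan's energies.

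Before fitting the slope, plot these corrections against photon energy at fixed analyser settings. Resemblance to the absorption curve suggests a moving reference. Carry any residual shape change into the slope's uncertainty.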